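Interpreting reporter activation in DNMT1-hypomorphic cells

In HCT116 colorectal cancer cells with truncated DNMT1 at 10–15% of normal levels, EZH2, EED or class I HDAC inhibitors alone activate a luciferase reporter in the methylated SFRP1 gene without demethylating its promoter. The reporter stays silent without drug, so a quiet baseline does not rule out this sensitivity. If you screen such cells for demethylating agents, counting every hit as one overestimates how many you have found.

Over 72 hours, these inhibitors can raise the signal roughly tenfold or more, while DNMT1 inhibitors raise it from a fewfold at low doses to a few hundredfold at higher ones. Those sizes apply to a clone chosen for its strong response to DNMT1 inhibitors and may not be typical. EZH2 and HDAC inhibitors also induce native methylated genes, although unchanged methylation is established only at SFRP1.

The drugs act through histone marks, which shift more readily in the hypomorph: EZH2 inhibition lowers H3K27me3, and HDAC inhibition raises H3K27ac. Why the hypomorph is more sensitive has not been shown. Scarce, truncated DNMT1 might recruit histone modifiers poorly, or the promoter might start with thinner methylation.

The usual expectation that methylated genes resist these drugs given alone largely holds in parental and UHRF1-hypomorphic HCT116 cells, where native genes respond only marginally to moderately. A parallel screen with a UCHL1 reporter in cells retaining about 20% of their UHRF1 is a workable way to look more selectively for demethylating agents. That reporter does respond to histone-directed drugs when they are combined with a DNMT1 or UHRF1 inhibitor.

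The sensitivity is not established for other cell backgrounds, other DNMT1 alleles or stably low full-length DNMT1.

To check your line, treat it and parental cells for 72 hours with vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine, then measure expression. If tazemetostat or mocetinostat raises expression, expect hits that do not demethylate. If only decitabine does, such hits are less likely at that locus. If you cannot check, plan for them.

In either case, bisulfite-sequence the promoter in treated and vehicle cells for each lead. If expression rises with methylation unchanged, qPCR and ChIP for H3K27me3 and H3K27ac are a workable way to see whether the native gene and its histone marks respond. Call a hit demethylating only when methylation falls.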